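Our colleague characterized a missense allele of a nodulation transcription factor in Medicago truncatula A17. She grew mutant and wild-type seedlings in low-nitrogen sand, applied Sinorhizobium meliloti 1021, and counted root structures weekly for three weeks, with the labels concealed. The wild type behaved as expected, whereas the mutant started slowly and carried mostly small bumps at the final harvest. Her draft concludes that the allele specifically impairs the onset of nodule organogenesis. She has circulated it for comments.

The scoring is careful, but the conclusion reaches beyond the single pairing tested. Strain 1021 is a relatively ineffective partner for A17. Such a partner can make a partial-function allele look blocked early, so that later requirements for the gene never come into view. Normal wild-type timing does not exclude this, and neither would another repeat.

The essential revision is to run 1021 alongside the highly compatible S. medicae WSM419, as follows.

1. Inoculate both genotypes with each strain separately, simultaneously and at equal density. Include a null allele, if available, as a reference for complete loss of function.

2. Stain lacZ-marked bacteria near day 3 to assess root hair curls and threads. Infection can be faulty even where organogenesis starts promptly.

3. Keep separate counts of primordia, white nodules and pink nodules at roughly 4, 10 and 18 days, guided by wild-type progress. Compare genotypes within each strain, then test the genotype-by-strain interaction.

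4. Assay acetylene reduction near week three, dividing nanomoles of ethylene by milligrams of nodule and hours of incubation. Give the percentage of pink nodules as well, since a minority may fix well while the rest stay white.

5. Cut sections of pink WSM419 nodules near week four. Even active ones may show starch accumulation, poorly organized symbiosomes or a shortage of uninfected cells.

6. Record shoot dry mass near week eight.

If the slow start occurs with both partners, she can attribute it to the allele under these conditions. If it shrinks with WSM419, she should describe it as strain-dependent and report whichever defects remain. Neither outcome should be assumed, because support for this effect comes from very little genetic material and its cause is unknown.

For now, the draft can say that nodule development was delayed with 1021. It should acknowledge that strain's limited compatibility and withhold a general stage assignment.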